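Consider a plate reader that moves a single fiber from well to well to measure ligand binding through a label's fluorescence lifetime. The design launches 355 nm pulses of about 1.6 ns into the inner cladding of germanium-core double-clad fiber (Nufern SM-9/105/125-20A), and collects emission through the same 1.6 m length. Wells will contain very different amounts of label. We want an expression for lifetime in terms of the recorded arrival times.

Ordinarily one averages the whole trace, but that includes fiber fluorescence, which shares the label's wavelengths and arrives earlier, apparently from the input end.

Let R be the instrument response's mean time, including the 16 ns round trip. Label photons average R + τ. A background fraction f, arriving D earlier, gives

mean − R = τ − fD.

Gating at the valley makes f zero, leaving τ = gated mean − R. Once buffer and your faintest well show an unsaturated background ending before the label's pulse, use that gated expression across the plate.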